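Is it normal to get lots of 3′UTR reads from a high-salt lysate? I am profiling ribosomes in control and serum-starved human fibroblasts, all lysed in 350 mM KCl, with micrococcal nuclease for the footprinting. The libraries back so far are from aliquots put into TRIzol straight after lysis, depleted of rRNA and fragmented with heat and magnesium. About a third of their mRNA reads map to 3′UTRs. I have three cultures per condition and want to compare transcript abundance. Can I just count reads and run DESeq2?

**Best answer**

You can. These are your input RNA-seq libraries, and substantial 3′UTR coverage is normal because 3′UTRs make up much of the length of human mRNAs.

The buffer would matter if you were counting fragments that had survived micrococcal nuclease. In that setting, 3′UTR footprints put up with salt but disappear readily with further digestion, so 350 mM tends to leave a greater share than 100 mM. Not every lab sees the same thing, so verify it with an enzyme titration at each salt before interpreting your footprint libraries. The aliquots you describe went into TRIzol without that treatment. Their RNA was purified and then chemically fragmented, so nuclease protection played no part in choosing the reads.

The standard workflow applies:

1. Inspect read quality, trim adapters and remove residual rRNA reads.
2. Align to the genome with a splice-aware aligner, and confirm the strandedness of the libraries.
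3. Plot gene-body coverage for every sample and review the RNA integrity measurements. You are looking for broadly similar coverage, with no sample showing an unusual end bias.
4. Count reads over all annotated exons of each gene, including the UTRs. Those reads carry real information about abundance.
5. Give DESeq2 the raw counts and remove genes with almost no reads. Use condition as the design variable, adding batch if the cultures were prepared in matched pairs.
6. Look at a principal component plot for swapped samples or outliers.
7. Test starved against control, and report log2 fold changes with adjusted p-values at a threshold chosen beforehand, such as 0.05.

As in any gene-level analysis, inspect the coverage of important hits, since a switch in isoform length can change counts. Nothing you have described calls for remaking these libraries in lower salt or discarding their 3′UTR reads.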